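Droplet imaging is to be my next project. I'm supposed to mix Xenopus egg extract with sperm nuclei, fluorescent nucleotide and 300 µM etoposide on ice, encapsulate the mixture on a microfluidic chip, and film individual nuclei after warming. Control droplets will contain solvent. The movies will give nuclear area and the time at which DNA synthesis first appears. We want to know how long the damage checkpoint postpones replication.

My timer would include building the nucleus. In bulk Xenopus egg extract, this much etoposide added with sperm stunts nuclei and lowers chromatin-bound Cdc7, a kinase needed to start replication. Blocking the checkpoint leaves Cdc7 low. If droplets behave likewise, I could report an unrelated lag as checkpoint delay.

Even bulk results aren't uniform across labs, so I need my own comparison. I'll use sperm at 10 ng DNA/µl and 23 °C, adding etoposide or solvent at 0 or 30 minutes, with or without the checkpoint inhibitor caffeine at 5 mM. Since sealed droplets are awkward to dose, I'll encapsulate every condition just after minute 30. I'll film nucleotide incorporation, measure nuclei at minute 90, and blot time-matched tube samples for chromatin Cdc7, its substrate Mcm4 and a checkpoint marker.

Should stunting or caffeine-resistant Cdc7 loss follow only early dosing, I'll dose late, assuming checkpoint activation holds up. Without defects, I'll premix as planned. With defects at both times, or no late checkpoint signal, I'll put aphidicolin through this comparison. I'll credit the checkpoint only with delay that caffeine removes.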